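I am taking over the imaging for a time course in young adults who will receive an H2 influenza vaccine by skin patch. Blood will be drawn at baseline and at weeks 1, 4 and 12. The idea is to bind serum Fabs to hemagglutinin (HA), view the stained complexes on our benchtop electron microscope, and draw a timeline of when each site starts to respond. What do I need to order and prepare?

My first thought is to order just H2, but these people have almost certainly met H1. After H2 vaccination, human Fabs can turn up at a new site on H1 while staying invisible there on H2. That finding amounts to a single epitope in a single person, but a patch and a smaller microscope offer no protection against it. My timeline could lack a whole row.

So every draw, including baseline, needs two tubes, each with 500 μg of papain-digested IgG and 10 μg of either H2 or H1. I will leave them for 16–20 hours at room temperature, purify by size exclusion, load grids at about 20 μg/mL and stain with 2% uranyl formate. After classifying 100,000–400,000 particles per sample in 2D and 3D, I will compare weeks within each HA.

A site emerging only on H1 will need a quantitative competition assay on H1, with paired sera, before I call it a rise. Gaps in the H2 timeline will read "undetected". I am ordering both proteins and booking eight complexes per participant.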